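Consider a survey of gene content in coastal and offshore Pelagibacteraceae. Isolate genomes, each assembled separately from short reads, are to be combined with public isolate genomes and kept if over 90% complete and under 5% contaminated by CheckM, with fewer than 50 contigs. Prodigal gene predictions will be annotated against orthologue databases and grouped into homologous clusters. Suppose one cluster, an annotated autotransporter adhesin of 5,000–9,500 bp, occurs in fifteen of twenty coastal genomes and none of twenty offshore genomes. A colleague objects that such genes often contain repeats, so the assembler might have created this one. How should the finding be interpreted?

The telling detail is that the gene appears in fifteen separately assembled genomes. Repeats do trouble short-read assemblers, but the usual outcome is a broken contig or the wrong number of repeat units. They would not lead an assembler to invent a homologous reading frame of at least 5,000 bp fifteen times over. Repeat errors could contribute to the range of lengths, but they cannot explain the gene's presence.

Nor is assembly failure a plausible explanation for the offshore absences. It would have to erase the gene in all twenty offshore genomes while sparing most coastal ones, although both groups passed the same quality filters, and a broken gene usually leaves recognisable fragments. Even with a tenth of each genome missing at random, a gene at the coastal frequency should turn up in roughly thirteen or fourteen.

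The adhesin is therefore a real gene that is strongly associated with coastal isolates in this collection. It suggests a role in attachment to particles or other cells, and placing it on the phylogeny would show whether it marks one coastal lineage or several.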